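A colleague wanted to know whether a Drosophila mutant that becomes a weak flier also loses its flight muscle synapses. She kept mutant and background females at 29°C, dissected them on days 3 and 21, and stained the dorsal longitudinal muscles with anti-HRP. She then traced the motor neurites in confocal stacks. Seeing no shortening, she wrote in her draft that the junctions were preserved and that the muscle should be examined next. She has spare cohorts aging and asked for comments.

The tracing cannot show that the junctions are preserved. Anti-HRP labels neuronal membrane whether or not it bears intact synapses. In aging mutants that fly poorly, arbors often hold their length or grow while their boutons lose synaptic proteins. Length can also fall, depending on the background and the perturbation. The fraction of boutons retaining synaptic markers reveals decline much more consistently, so she should make it her primary readout in the spare cohorts.

1. Test flight in both genotypes at both ages.
2. Co-stain for HRP, presynaptic Synapsin and postsynaptic dPak, leaving the primary antibodies on for 48 hours at 4°C.
3. Image the same region to the same depth, since traced length depends on the volume sampled. Take thirty 1 µm slices from the anterior surface of fiber D, at 63× with 2.5× zoom.
4. Trace neurites and mark boutons using only HRP. Selecting boutons by Synapsin would discard the very ones that have lost it.
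5. Fix a threshold for each marker from young controls, then calculate 100 × positive boutons / all boutons.
6. Calculate density as 1,000 × boutons / length in µm. Give raw counts as well, because elongation lowers density even when no bouton disappears.
7. Test the genotype-by-age interaction for each measure against the mutant's own background, allowing length to move either way. A control stock can itself gain length and lose density with age.

If the mutant loses markers faster than its background, she has support for a maintenance defect, however long the arbor is. She should compare that result with flight, because marker loss can occur without a clear flight defect and does not prove functional failure. The evidence for this pattern rests on single alleles and few animals, so a pilot should establish the direction and size of the changes in her line.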